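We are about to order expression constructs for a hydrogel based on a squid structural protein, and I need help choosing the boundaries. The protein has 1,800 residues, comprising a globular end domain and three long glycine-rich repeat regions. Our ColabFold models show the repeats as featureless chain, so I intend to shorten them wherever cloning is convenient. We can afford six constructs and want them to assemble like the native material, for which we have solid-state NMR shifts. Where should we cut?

Featureless chain can come from true disorder or from ColabFold's MMseqs2 search leaving repeats almost unaligned. In the second case, a convenient cut could pass through a folded unit, so settle this before ordering.

Measure non-gap depth at every residue. If the repeats are thinly covered, split the sequence between domains into unmasked segments under about 1,000 residues. Query UniRef90, small BFD and MGnify with Jackhmmer, which may return hundreds of times more matches. Merge them, initially keeping those with at least 50% query coverage and 20% identity, and verify that the repeats gained depth. Build five models per segment using eight ensemble passes and Amber relaxation.

Now look for a topology shared by separate runs and by your three repeat regions. If one emerges, even with pLDDT around 50, keep that whole unit in most constructs and include a shortened version for comparison. Leave generous margins, since the atomic details are unreliable.

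This approach is only lightly tested, and AlphaFold2 can impose solenoids on repeats. Calculate chemical shifts from the candidate and compare them with your native spectra before spending the budget.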